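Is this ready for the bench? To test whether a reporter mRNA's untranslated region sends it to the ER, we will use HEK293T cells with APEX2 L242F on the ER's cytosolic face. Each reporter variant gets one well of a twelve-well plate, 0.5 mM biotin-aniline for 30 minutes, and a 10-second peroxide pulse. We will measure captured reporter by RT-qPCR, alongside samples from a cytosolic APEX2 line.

One number in your plan was originally chosen for a different reagent acting on a different target. When a protocol is adapted, people often replace the reagent and keep its concentration. The reaction still gives some product, so nobody has reason to ask how much more it could give.

Here that number is 0.5 mM, which comes from labeling proteins with biotin-phenol. For RNA it limits recovery. With so few cells per variant, a reporter that reaches the ER in modest amounts could give late, erratic Ct values, and you might dismiss a working localization element.

Raise the biotin-aniline to 5 mM before you start. At the ER in these cells, this brings down more RNA with no evident cost in specificity, and the probe itself has little effect on viability. That tolerance is particular to biotin-aniline. Do not substitute 5 mM biotin-phenol, which recovers much more off-target RNA and could make an unlocalized reporter look localized.

Keep the 30-minute incubation at 37°C and the 10-second pulse of 1 mM peroxide, since L242F gains little from a full minute. Quench three times, extract at once, and give the cytosolic line the same 5 mM treatment so that it remains a valid reference.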